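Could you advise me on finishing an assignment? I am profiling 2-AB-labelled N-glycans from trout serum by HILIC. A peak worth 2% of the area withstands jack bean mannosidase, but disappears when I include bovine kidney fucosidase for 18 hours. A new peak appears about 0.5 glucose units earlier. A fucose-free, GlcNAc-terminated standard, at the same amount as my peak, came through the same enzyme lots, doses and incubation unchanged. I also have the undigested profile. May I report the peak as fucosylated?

Yes, go ahead. Disappearance in a combined digest misleads when the fucosidase carries enough β-N-acetylglucosaminidase to strip terminal GlcNAc, opening a glycan without fucose to attack by mannosidase. Your standard offered exactly that substrate under matching conditions and stayed intact. The side activity is therefore not affecting this digest, and the ordinary interpretation applies.

Start by pairing the lost peak with its product and confirming that their areas roughly agree. A drop of about half a glucose unit fits the removal of one core fucose. Then enter the parent as fucosylated, and calculate its abundance by dividing its area in the undigested profile by the total glycan area in that run. Add this share to your fucosylation total.

Describe the mannosidase resistance separately, because it reflects capped arms and core fucose gives them no protection. Record the lot numbers and the standard's trace with the assignment, since another preparation could behave differently. You have no reason to repeat this digest or replace the enzyme.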